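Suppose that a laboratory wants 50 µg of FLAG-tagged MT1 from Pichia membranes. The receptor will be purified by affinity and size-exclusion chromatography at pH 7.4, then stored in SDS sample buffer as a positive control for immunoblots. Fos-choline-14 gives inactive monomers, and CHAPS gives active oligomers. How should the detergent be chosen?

Two detergents with opposite strengths suggest a blend, and a blend needs balancing. A mild component added to save activity can, in excess, leave proteins clustered, probably with undissolved lipid. When active MT1 monomers are wanted, CHAPS is therefore held at 0.1%, with at least as much Fos-choline-14.

That difficulty arises only when activity must be saved. This receptor will be denatured in SDS and detected through a linear tag, so its ability to bind ligand is irrelevant. No protective detergent is needed, and there is no balance to get wrong.

The ordinary choice of one effective detergent is correct. Extract with Fos-choline-14 alone, remove insoluble material by ultracentrifugation, and keep that detergent above its critical micelle concentration on both columns. Collect the monomer peak, measure its protein content, and aliquot it in sample buffer.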